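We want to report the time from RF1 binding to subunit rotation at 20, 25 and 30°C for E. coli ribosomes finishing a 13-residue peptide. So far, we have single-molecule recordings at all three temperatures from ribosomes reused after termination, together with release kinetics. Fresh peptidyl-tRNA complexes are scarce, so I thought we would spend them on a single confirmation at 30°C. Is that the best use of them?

Spend them at 20°C first. Fresh complexes must become activated before rotating, even with saturating RF3, while reused ones already are. At 30°C this costs under a second, so your confirmation could look reassuring. At 20°C, expect about 15 s for your peptide, far beyond the few seconds predicted by rebinding plus release.

Add RF1 during acquisition, record for six minutes with dyes surviving about five, and average only the intervals from first binding to rotation. Then repeat at 25°C, and finally 30°C. Label your existing values as rebinding times.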